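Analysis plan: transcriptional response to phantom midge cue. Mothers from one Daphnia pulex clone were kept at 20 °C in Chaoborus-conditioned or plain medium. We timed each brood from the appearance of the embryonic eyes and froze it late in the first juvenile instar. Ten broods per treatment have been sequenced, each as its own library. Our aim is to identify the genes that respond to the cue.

The usual first move, testing all cue broods against all controls, can mislead. Equally aged broods can differ in molt phase enough to outweigh the cue, and if exposed broods lag, premolt genes will look repressed.

We will therefore overlay kkv and nvd1, which both rise before molting, on a PCA of about 500 highly variable genes to define sub-stages. Comparisons will stay within sub-stages where both treatments are replicated. Scoring phase as PC1 of the two markers' variance-stabilized counts, we will confirm that treatments overlap, then test `~ phase + treatment` against `~ phase` by likelihood ratio.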